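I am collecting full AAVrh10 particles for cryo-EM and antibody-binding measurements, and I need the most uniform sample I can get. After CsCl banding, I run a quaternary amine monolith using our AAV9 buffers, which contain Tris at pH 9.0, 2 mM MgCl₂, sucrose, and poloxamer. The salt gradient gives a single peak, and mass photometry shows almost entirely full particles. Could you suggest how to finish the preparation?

The 2 mM magnesium inherited from your AAV9 recipe is what catches my eye. Magnesium governs resolution here, and a level that suits one serotype may fail for another. With AAV8, 10 mM separates a late population that is mostly hidden when magnesium is omitted. Its main distinction is an exposed VP1-unique region, with little extra deamidation. Such particles have normal mass and density, so they would pass your checks while potentially binding antibodies differently.

Whether AAVrh10 behaves this way needs testing, which I would do as follows.

1. Run small aliquots with 2, 5, and 10 mM MgCl₂ in both buffers, diluting each load in magnesium-free starting buffer.
2. Elute linearly to roughly 250 mM NaCl, then strip. Collect any late peak separately.
3. Neutralize immediately, since days at high pH make ordinary capsids elute later too.
4. Reinject each fraction and check that it returns at the same conductivity.
5. Probe intact particles with an antibody against the VP1-unique region, including a positive control heated for 15 minutes at 60°C.

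Scale up the condition that resolves best, and make grids from its main peak.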